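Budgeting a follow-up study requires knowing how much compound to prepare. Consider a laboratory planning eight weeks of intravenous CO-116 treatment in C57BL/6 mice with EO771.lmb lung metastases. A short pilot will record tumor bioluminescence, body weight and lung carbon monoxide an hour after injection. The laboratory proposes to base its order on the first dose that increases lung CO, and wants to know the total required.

Treated and control lungs in this model can contain indistinguishable amounts of CO at one hour even when treatment slows the cancer. The likely reason is that natural variation in the body's CO conceals a small addition. An order based on a rise could therefore be too large, or be canceled needlessly. Instead, identify the lowest tolerated dose that meaningfully slows growth relative to its matched CO-depleted product, with a 95% confidence interval excluding no effect. Multiply that dose by body mass, injections per mouse and number of mice, and order on that basis.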